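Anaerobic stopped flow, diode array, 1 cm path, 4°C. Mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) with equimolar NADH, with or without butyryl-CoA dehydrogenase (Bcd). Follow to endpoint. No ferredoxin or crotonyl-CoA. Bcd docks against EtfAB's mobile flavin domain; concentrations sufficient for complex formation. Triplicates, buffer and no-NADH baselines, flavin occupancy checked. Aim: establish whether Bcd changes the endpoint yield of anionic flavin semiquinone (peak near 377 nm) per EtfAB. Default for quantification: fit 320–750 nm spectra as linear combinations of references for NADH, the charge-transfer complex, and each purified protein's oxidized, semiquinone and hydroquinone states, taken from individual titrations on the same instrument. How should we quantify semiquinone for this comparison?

Your fit will give the right yield if the references cover every species present and each spectrum is the same in the mixture as in the isolated protein. Baselines and occupancy checks deal with background and flavin content, while the NADH and charge-transfer references cover the obvious overlaps. Using one instrument removes instrumental differences, but does not establish that the spectra survive complex formation.

That matters because Bcd docks against the domain carrying the flavin expected to hold the semiquinone. Flavin band shapes and extinction coefficients depend on local polarity and hydrogen bonding, so docking could change the absorbance per radical, and would do so only in the samples with Bcd. Your no-NADH baseline can reveal perturbation of the oxidized flavins, but says nothing about the semiquinone.

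Bcd also brings its own FAD, which can accept electrons. If isolated Bcd stabilizes little semiquinone, its titration will define that reference poorly, even though the complex might accumulate it. Since anionic flavin semiquinones look alike, and oxidized flavin also absorbs strongly near 377 nm, the fit could absorb these errors into its concentrations and still leave small residuals. The size of the bias is unknown, but it could mimic or conceal the effect you want to measure. A single-wavelength estimate would share the problem.

You therefore need a measurement independent of extinction coefficients. The double integral of a nonsaturated EPR signal counts radicals, and the expected tens of micromolar are sufficient. A stable endpoint also removes the need for rapid quenching.

I would quantify by EPR spin counting on matched anaerobic endpoint samples with and without Bcd, calibrated against a spin standard and normalized to EtfAB after mixing. Measure in a capillary or flat cell at 4°C, since freezing could redistribute electrons. Use the optical spectra to confirm the endpoint and assess any neutral semiquinone near 580–620 nm, and report the result as total semiquinone per EtfAB, because some may reside on Bcd.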